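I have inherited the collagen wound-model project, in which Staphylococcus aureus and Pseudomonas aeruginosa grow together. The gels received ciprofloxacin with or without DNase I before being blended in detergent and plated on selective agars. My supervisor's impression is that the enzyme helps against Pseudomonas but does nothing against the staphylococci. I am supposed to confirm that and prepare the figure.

I doubt that these plates can settle the staphylococcal half. Blending, even in detergent, can leave clusters whole. If DNase separates them, each survivor has a better chance of making its own colony, which could cancel out extra deaths.

I need a rerun that includes vehicle and DNase alone, with each species counted separately in gels, treatment fluid, and rinses. For each, I will calculate the log10 change caused by DNase with ciprofloxacin, minus the change without it. A confidence interval below zero would support better killing, assuming comparable dispersal in both pairs.

That assumption is untested, so I also want images at three depths, using TOTO-1 for extracellular DNA and SYTO 60 for cells, and especially slides of the blended samples. Unequal clumping will mean washing out the drug and mildly sonicating half of each sample until counts stabilize and particles match, with a dispersed culture to check for injury.

Meanwhile, my axis will say "recoverable CFU," and the legend will leave staphylococcal killing open.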